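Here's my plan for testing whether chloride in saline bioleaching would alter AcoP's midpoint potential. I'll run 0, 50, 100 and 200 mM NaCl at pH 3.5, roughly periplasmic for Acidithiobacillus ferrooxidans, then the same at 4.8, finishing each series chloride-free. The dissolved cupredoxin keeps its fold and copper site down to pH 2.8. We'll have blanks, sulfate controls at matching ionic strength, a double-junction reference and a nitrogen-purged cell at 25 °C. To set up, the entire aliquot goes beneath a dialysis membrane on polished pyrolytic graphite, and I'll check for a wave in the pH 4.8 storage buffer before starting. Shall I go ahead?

A chloride effect could be mimicked by ionic strength, by leakage from the reference or by slow drift. The sulfate series, double junction and chloride-free finishes address those, while blanks and nitrogen cover background currents and oxygen. The measurement itself looks well controlled.

What holds my attention is that the entire aliquot sits on one electrode, so anything irreversible early in the run costs everything after it. As written, the protein meets the harshest combination, pH 3.5 with 200 mM chloride, before any chloride data exist at 4.8.

Stability down to pH 2.8 makes simple acid unfolding in solution unlikely. But that describes dissolved protein, and the wave depends on molecules exchanging electrons at graphite, quite possibly as an adsorbed layer. Lowering the pH protonates both the protein's carboxylates and the surface oxides, which can change orientation, binding strength or the tendency to unfold on the surface. Cycling also generates Cu(I), whose histidine ligands can protonate in acid and which chloride can coordinate. Losing the signal is only a risk, but the solution stability doesn't exclude it, and lifting the membrane to repolish could lose much of the sample.

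The initial wave check shows only that the electrode works at 4.8. The chloride-free finish at 3.5 would reveal damage, but after it had happened. Is there any advantage to going acidic first? It gives the more physiologically relevant condition the freshest electrode, which matters if the signal fades with time. Against that, the membrane retains the protein, the series is short, and a midpoint can still be read from a somewhat smaller wave. Since the cell already starts at 4.8, staying there also saves a pH change and secures a full series before the greater hazard.

So I would go ahead with the order reversed. Run the pH 4.8 series first, including its sulfate controls and chloride-free finish, and then move to 3.5.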